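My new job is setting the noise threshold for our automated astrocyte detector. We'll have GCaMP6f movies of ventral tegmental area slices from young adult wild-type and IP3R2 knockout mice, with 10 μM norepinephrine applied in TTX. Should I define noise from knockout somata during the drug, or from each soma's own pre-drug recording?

The first option uses a mutant as a blank. A mutant lacking just one of several related channels may retain real signal, and calibrating on it redefines that signal as noise.

These knockouts can do just that, probably through their remaining IP3 receptors. Most somata may show a prolonged rise reaching about a third of the height of wild-type oscillations. My cutoff would be too high, losing modest wild-type events and making knockouts silent by definition.

I'll use each soma's pre-drug mean plus four standard deviations, keeping F0 fixed so plateaus survive. Since reports on wild-type responsiveness here are inexplicably mixed, I'll inspect our wild types first, and turn to hippocampal slices as a positive control if they're flat. Then I'll see what our knockouts actually do. Both genotypes may pass the threshold, so the detector must also export traces, maxima and areas for the first minute after onset.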